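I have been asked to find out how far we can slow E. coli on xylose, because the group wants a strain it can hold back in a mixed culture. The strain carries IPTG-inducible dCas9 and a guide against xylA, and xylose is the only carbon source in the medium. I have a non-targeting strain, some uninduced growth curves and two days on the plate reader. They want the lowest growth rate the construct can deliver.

Above all, I should let the cells start growing exponentially on xylose before I add IPTG. Dosing at inoculation seems to give repression a head start, but when the target is needed to use the only carbon source, it can leave the minimum growth rate nearly twice as high. Weakly repressed cells may take over during lag, although that explanation is unproven.

1. I will wash uninduced exponential precultures of both strains, dilute them to OD600 0.1 in xylose medium and dispense 180 µL per well.
2. I will read every 15 minutes and wait for ln(OD) to start climbing linearly.
3. At that point I will add 20 µL of 2.5 mM IPTG, for 0.25 mM final, and give uninduced wells water. With blank-corrected readings, log2(plateau OD / induction OD) must exceed three, because existing XylA has to dilute or decay. My uninduced curves supply the plateau.
4. I will record for at least 24 hours in total, expecting no change for about 1.5 doublings and the full effect after roughly three. A very stable enzyme could need more than six.
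5. I will fit ln(blank-corrected OD) against time in short sliding windows. The lowest slope after induction gets compared with the slope before induction and with the induced non-targeting strain at similar density, so that I do not mistake xylose exhaustion for repression. A single fit or a final OD could hide the effect.

The evidence for waiting comes from one guide in another species with a leaky promoter, so I will also induce some wells at inoculation and see which schedule wins. Other induced wells will get glucose, which should restore growth if the block is catabolic and the cells are otherwise healthy. If neither schedule slows growth, I will try stronger dCas9 expression.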